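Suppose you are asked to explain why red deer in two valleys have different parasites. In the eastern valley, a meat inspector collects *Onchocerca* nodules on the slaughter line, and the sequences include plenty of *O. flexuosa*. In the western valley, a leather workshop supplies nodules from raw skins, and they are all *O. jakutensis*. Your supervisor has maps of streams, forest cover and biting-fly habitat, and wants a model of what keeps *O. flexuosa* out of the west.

Before you open those maps, imagine one deer carrying both worms, and pull off its skin. The *O. jakutensis* nodules travel with it to the workshop. The *O. flexuosa* nodules mostly stay in the fascia of the back, where the inspector sees them. You have just produced the whole geographical pattern from a single animal! Since valley and sampled surface coincide, no regression can separate them.

What you need is the same examination in both places. Select deer without regard to lumps, keep each hide paired with its carcass, and get there before the trimming knife. Search the inside of the skin, then the carcass from shoulder blades to sacrum and down the thighs. Note where every nodule came from, and identify it by morphology and mitochondrial sequencing. Tabulate species by surface for each processor, because the evidence for this separation is modest and skinning techniques vary.

If the valleys still differ in prevalence, bring out your habitat maps. Until then, enter western *O. flexuosa* as unknown, because it may be common there too.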